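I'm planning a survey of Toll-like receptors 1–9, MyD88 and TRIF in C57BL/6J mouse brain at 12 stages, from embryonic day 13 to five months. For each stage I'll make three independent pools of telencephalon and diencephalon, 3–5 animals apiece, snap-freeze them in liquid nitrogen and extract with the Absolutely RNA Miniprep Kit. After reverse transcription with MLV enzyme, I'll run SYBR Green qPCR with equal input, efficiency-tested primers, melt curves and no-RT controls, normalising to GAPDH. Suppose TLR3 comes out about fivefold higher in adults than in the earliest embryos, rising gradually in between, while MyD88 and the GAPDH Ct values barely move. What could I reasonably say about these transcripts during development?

Column extraction and relative qPCR work best on fresh, readily lysed material with a stable reference transcript. Your tissue should meet those conditions, although adult brain is richer in lipid than embryonic brain and takes longer to dissect, so RNA quality could vary with age.

For degradation to create this pattern, though, it would have to remove about 80% of amplifiable TLR3 from the embryos, ease gradually with age, and spare both MyD88 and GAPDH. That is implausible in snap-frozen tissue, and poorer adult RNA would tend to understate the rise. A routine integrity check is enough.

The other concern is that GAPDH can change as brain metabolism matures. A fivefold artefact would need a shift of roughly 2.3 cycles, whereas your GAPDH Ct values barely move at equal input. Steady MyD88 also argues against age-dependent inhibition of reverse transcription.

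You could reasonably say that TLR3 mRNA is developmentally regulated, rising gradually to about fivefold its embryonic day 13 level in adult telencephalon and diencephalon, while MyD88 mRNA stays roughly constant. The two transcripts therefore follow different courses, and the rise does not reflect a general increase across TLR pathway genes. These are relative abundances in whole tissue, so the TLR3 increase could come from more transcript per cell, a growing share of expressing cells such as astrocytes, or both. Claims about cell type, protein or signalling would need separate measurements.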